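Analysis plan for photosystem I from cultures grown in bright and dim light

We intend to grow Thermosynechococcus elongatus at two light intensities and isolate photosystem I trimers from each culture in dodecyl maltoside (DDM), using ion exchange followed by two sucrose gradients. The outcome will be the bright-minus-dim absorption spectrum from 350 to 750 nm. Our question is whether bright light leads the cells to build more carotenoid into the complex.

The primary comparison will use samples that have passed through a third gradient. In Synechocystis wild-type and Red_a trimers, unequal loose carotenoid can survive the standard purification and imitate a change in integral pigment at 350–520 nm. One further gradient largely removes that signal and leaves the red chlorophyll difference nearly intact. Our species is untested, so we will treat loose carotenoid as an open possibility. Neither the initial spectra nor solvent extracts could settle our question, because both count loose and integral pigment together.

1. We will scan both preparations at room temperature, at an optical density of 0.8 at 680 nm, in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% DDM.
2. Both stocks will be diluted with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM.
3. They will be centrifuged on 10–30% sucrose gradients in that buffer for 12 hours at 242,832 × g.
4. We will recover the trimer bands and repeat the scans under the first conditions.
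5. Each spectrum will be normalized as N × A(λ) / S, where N is that sample's chlorophylls per monomer and S is its area from 550 to 750 nm.
6. Bright-minus-dim curves from before and after the spin will be overlaid.

Both curves will be reported, since a real effect of light on the loose pool would be erased along with any chance carryover. The red region will serve as our check on sample integrity, and a change there will prompt a search for damage or free chlorophyll.

A blue-green excess that disappears while the red difference holds will be classed as loose pigment. We will conclude that bright light adds integral carotenoid only if the excess persists after the third gradient and is supported by pigment analysis and independent preparations.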